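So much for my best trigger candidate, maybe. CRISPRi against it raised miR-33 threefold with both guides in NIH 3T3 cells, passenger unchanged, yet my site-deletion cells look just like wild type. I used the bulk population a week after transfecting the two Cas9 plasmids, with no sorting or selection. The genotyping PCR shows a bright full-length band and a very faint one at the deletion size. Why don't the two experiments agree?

They probably don't disagree, because most of your cells appear to retain the site. PCR favours the shorter product, so a faint band means few deleted alleles. Even complete deletion in 10% of cells would give only about a 1.2-fold rise.

1. Repeat with sorting or brief selection for transfected cells. If deletion remains rare, sequence the full-length band for indels and replace any weak guide.
2. Isolate two or three homozygous deletion clones, plus wild-type controls. Confirm loss with a primer inside the deletion, since 3T3 cells can carry extra alleles.
3. Measure miR-33, its passenger and the candidate transcript, which should still be expressed.

If clean clones show no rise, look for a second site, and test whether wild-type or site-mutant transcript reverses the CRISPRi effect. Your candidate is still a good one.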